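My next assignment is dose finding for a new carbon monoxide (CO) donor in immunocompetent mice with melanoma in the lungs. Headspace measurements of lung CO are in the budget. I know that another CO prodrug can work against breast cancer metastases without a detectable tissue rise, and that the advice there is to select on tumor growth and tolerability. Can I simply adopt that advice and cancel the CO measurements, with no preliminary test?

I should check before assuming that the pattern carries over. It is known for intravenous CO-116 in C57BL/6 mice with EO771.lmb metastases, and I am changing both donor and tumor. In NSG mice with human tumors, effective doses do raise target-organ CO. Immunity is not necessarily what separates the two, since strain, tumor or regimen could matter as much. Even in the original setting, selection by response is workable without being proven superior.

Fortunately, the check fits inside the pilot I need anyway. I will give about six mice per group either a candidate dose or its matched CO-depleted product for four weeks, following weight and tumor burden. I will measure lung CO early and at one hour, with a tissue-free blank and a CO-spiked homogenate, and repair the assay if either fails. CO earns a supporting role only if it tracks response across doses.

So the measurements stay, but a rise will not be an entry requirement. I will provisionally choose the lowest tolerated dose that clearly and meaningfully slows growth against its control.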